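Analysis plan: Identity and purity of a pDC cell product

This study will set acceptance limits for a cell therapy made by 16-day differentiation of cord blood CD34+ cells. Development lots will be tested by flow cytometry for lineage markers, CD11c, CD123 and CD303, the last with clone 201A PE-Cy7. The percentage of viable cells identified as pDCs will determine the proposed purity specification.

Blocking will be settled first, because nonspecific CD303 staining of CD123-intermediate cells otherwise overstates purity. Aliquots will receive nothing, the existing blocker, human IgG, TruStain FcX, or IgG plus TruStain (2.5 µL each, 50 µL total, 15 minutes, room temperature, no wash before staining). CD303 will be compared within each CD123 population. The combination is expected to remove almost all intermediate signal and preserve CD123-high staining. The block producing that selective loss will enter the release assay, and limits will be calculated with the affected cells classed as CD303-negative.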